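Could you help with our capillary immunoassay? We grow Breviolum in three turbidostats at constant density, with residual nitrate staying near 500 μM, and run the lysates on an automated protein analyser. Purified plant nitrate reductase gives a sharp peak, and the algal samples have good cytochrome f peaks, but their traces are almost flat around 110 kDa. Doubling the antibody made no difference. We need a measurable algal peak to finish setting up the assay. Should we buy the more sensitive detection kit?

Change the cells' nitrogen history before buying anything. Your turbidostats maintain steady, nitrate-replete growth, in which Breviolum can carry very little nitrate reductase. That scarcity affects capillaries just as it affects western blots, and a flat trace proves neither instrument failure nor a lack of assimilation.

1. Withdraw cells from each vessel, retain a replete sample, and wash the rest into nitrogen-free batch medium for four days.
2. Sample that baseline, then distribute each batch among 500 μM nitrate, 500 μM ammonium and no added nitrogen. The return to nitrate drives accumulation. Do not mix the sources, since an equal share of ammonium can cost you most of the signal.
3. Supply about 150 μmol photons per square metre per second, and lyse samples promptly at three and six hours.
4. Divide the baseline-corrected enzyme peak area by the cytochrome f area, keeping the plant standard in every run.

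Treat these times as a pilot for your strain. Apparent masses can shift in capillaries, so verify the peak by peptide competition. If resupplied cells also read flat, examine induction, extraction and antibody recognition.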